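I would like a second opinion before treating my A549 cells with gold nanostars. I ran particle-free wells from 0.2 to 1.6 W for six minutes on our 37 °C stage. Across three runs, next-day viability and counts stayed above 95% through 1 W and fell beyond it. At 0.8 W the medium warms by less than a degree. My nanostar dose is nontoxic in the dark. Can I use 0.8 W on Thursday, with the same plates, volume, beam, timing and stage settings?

Yes, go ahead at 0.8 W. Trouble arises when a power chosen at room temperature is carried over to 37 °C, where cells may withstand severalfold less despite slight warming of the medium. That calls for a fresh titration from about a tenth of the setting. Your series already ran at 37 °C under Thursday's conditions, and it measured survival directly, so no further reduction is needed.

Load the cells, wash off free nanostars, and include the usual untreated, laser-only, particle-only and combined wells. Read viability at 24 hours against the untreated group.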